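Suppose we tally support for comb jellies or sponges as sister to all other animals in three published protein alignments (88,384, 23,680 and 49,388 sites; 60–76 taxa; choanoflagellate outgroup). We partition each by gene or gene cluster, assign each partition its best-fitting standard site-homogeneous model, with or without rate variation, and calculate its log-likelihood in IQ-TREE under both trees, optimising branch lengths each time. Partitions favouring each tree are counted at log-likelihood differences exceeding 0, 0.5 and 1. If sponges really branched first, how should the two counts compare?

What does each vote actually respond to? I am measuring which tree better explains a partition's residue patterns under the fitted model, so anything the model mistakes for ancestry also gets a vote. If sponges branched first, the true signal would be changes on the short, ancient branch uniting comb jellies with the remaining animals, many since overwritten.

I then ask what would favour comb jellies first if that history never happened. Their stem is long, as is the path to choanoflagellates. Many protein sites tolerate only a few amino acids, so long branches repeatedly arrive at the same residue independently. Site-homogeneous models underestimate this convergence and gain likelihood by drawing comb jellies towards the outgroup. Rate variation helps with fast sites but does not capture their restricted preferences, and choosing the best standard model per gene leaves that defect in place. The bias need only outweigh one short branch's surviving signal, which is quite likely at these divergences.

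Could counting or thresholds rescue me? Individual partitions are noisy, so both trees will collect votes, but noise alone pushes the counts towards equality, whereas this bias pushes in one direction across genes and all three alignments. Cutoffs of 0.5 and 1 merely remove near ties, leaving the biased preferences.

So even if sponges really branched first, I would expect more partitions to favour comb jellies first, probably in all three alignments and at all three thresholds, with a substantial minority favouring sponges. That majority would not distinguish the histories. I would repeat the tally with site-heterogeneous profile mixtures, and calibrate it by running the original procedure on data simulated under each tree with site-specific preferences.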